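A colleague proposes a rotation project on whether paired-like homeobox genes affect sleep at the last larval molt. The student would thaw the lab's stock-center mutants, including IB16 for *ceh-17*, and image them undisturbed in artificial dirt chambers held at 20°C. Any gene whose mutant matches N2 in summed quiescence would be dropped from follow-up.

**Review.** The imaging is sound, but the rule for dropping genes is likely to discard a true hit. IB16 owes its normal-looking sum to its genetic background, and *ceh-17(np1)* is short of quiescence once outcrossed. I request three changes.

First, screen mutant and reference for *fln-2(ot611)* by allele-specific PCR. Its presence in IB16 is certain but its role in the masking is unproven, so this test alone cannot approve a strain.

Second, extract bouts from images taken 2 seconds apart. Sleep means movement staying under 1% of body size for longer than 6 seconds, and motion covers the balance. Test whether each sleep bout scales with the motion bout it follows, and whether the scaling departs from N2. This flags *np1* in either background at no extra imaging cost.

Third, when a stock has *ot611*, or shows no scaling despite a normal sum, cross it repeatedly to an *ot611*-negative wild type. Preserve the homeobox mutation, eliminate *ot611*, and image the product with both parents.

The project should proceed with these changes, and *ceh-17* should stay on the follow-up list.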